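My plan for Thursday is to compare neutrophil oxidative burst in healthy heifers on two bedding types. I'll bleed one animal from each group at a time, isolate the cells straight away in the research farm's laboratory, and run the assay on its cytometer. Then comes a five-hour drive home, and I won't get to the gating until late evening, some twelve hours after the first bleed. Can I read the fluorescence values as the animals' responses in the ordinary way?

These values arise when stimulated neutrophils oxidise a probe and the cytometer records its fluorescence, so they reflect the cells at acquisition. Twelve hours would be trouble if blood were waiting for isolation, since chilled heifer samples lose viability and burst by six. But I'm isolating immediately, with both groups handled side by side, and only saved files make the journey. I'll gate that evening as usual, compare each stimulated sample with its unstimulated control, and test the bedding difference with no storage correction.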